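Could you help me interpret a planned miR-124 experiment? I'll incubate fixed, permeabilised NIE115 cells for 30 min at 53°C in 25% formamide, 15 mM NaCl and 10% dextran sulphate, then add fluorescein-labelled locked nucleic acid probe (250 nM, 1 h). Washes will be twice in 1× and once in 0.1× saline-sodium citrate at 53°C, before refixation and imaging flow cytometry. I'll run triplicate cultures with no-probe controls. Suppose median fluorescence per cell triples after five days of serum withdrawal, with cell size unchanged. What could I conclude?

Let's start with what the instrument sees, which is green light from each cell. That includes probe paired with miR-124, probe stuck elsewhere and autofluorescence. So we can ask whether either of the last two could triple the signal if miR-124 had not changed at all.

Five days without serum could raise autofluorescence, and dying cells can be especially bright. If that were responsible, the starved no-probe cells would show about the same absolute increase. We can check this directly with a no-probe control for each condition, and use the images to exclude debris and damaged cells.

Off-target binding is harder, because no-probe controls cannot reveal it, and locked nucleic acids bind tightly. But formamide, low salt and a final wash in 0.1× saline-sodium citrate at 53°C should remove most weakly matched probe. More importantly, a constant background cannot create a rise. If sticking supplied half the starting signal, it would have to increase fivefold to triple the total, and even if it supplied all of it, it would have to triple. Our cells are no larger, and serum withdrawal tends to lower total RNA, so that is unlikely. Meanwhile, serum withdrawal drives these cells towards a neuronal state, in which miR-124 is expected to rise.

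Provided the no-probe signal stays comparatively low, we can reasonably conclude that miR-124 per cell has increased after serum withdrawal. We should report a threefold rise in hybridisation signal, since constant background would make the true fold change larger and the probe may also recognise precursors. A scrambled probe in both conditions would be a useful confirmation, and we would expect it to stay roughly flat. The result would not show that miR-124 causes differentiation.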